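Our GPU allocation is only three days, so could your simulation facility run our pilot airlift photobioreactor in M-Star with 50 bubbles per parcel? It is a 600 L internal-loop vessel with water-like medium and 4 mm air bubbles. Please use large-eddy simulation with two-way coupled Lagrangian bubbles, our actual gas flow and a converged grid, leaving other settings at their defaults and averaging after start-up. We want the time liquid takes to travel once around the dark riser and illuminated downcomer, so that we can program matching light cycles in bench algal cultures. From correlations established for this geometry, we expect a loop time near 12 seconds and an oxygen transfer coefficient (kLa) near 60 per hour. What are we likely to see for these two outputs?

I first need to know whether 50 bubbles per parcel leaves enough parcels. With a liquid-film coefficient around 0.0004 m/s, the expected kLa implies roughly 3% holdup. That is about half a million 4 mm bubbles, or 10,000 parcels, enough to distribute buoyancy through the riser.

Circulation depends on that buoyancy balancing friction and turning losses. Having the right amount of gas is only part of that balance, because I also need the rule that converts a parcel's bubble count into momentum given to the liquid. Nothing in the request reveals it, and the answer comes from a small body of experiments with the software: M-Star ordinarily applies an exponent of 0.5 to the count. A parcel of 50 thus carries fifty bubbles' area but exerts only about seven bubbles' force. Neither a converged grid nor longer averaging replaces what is missing.

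Since nothing else drives this vessel, the loop must slow. The size of the effect is also an empirical matter, and a factor of about two is a reasonable guide for a pilot airlift. Oxygen transfer usually shifts very little, helped by the longer residence of the bubbles.

My forecast for the untouched settings is therefore a circuit in the region of 24 seconds and a kLa close to the expected 60 per hour. The error would fall on the very number the algal cultures depend on.

I will run parcels of 50 with the third-law coupling exponent changed to 1, so that every bubble contributes its force. Continuing the developed flow briefly with ungrouped bubbles will show whether the liquid speed holds before I supply the loop time.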